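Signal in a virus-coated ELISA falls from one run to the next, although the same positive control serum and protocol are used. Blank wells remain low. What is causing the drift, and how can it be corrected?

The likeliest cause is deterioration of the coating virus, particularly if one stock is being refrigerated or repeatedly thawed, or the plates were coated as a batch and stored. Virions aggregate, stick to tubes and lose conformational epitopes, all of which lower signal without affecting blanks. Keep single-use aliquots at -80 °C, thaw one just before use, and coat overnight at 4 °C. If the decline began with a new virus lot, titrate it again, since equal infectious titers don't guarantee equal antigen.

Next I would suspect the detection reagents. Conjugate loses activity when stored dilute or repeatedly thawed, and azide inhibits HRP, so dilute it on the day in azide-free buffer and use fresh substrate at room temperature. The control serum can also decline with repeated handling, although antibodies are usually hardier than virus. Aliquot that too.

One plate should separate these. Coat half with the current virus and half with an untouched frozen aliquot, then run current and freshly thawed control serum on each, with both current and fresh conjugate. Use a short dilution series in duplicate, because saturated wells hide losses. Whichever replacement restores the signal identifies the culprit. Include a few wells coated directly with IgG from the serum's species at about 1 µg/mL, which test detection independently of the virus.

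If nothing restores it and the IgG wells are weak, replace the substrate and check the reader settings. If those wells are strong, try fresh coating buffer, another lot of high-binding plates and then a new virus preparation. Should the virus prove too unstable, antibody capture or a recombinant antigen is usually more reproducible.

From then on, put a reference serum curve on every plate, report samples relative to it, and chart its raw OD and midpoint. That corrects modest variation, but degraded antigen can affect sera unequally, so repeat important samples from the weak runs.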